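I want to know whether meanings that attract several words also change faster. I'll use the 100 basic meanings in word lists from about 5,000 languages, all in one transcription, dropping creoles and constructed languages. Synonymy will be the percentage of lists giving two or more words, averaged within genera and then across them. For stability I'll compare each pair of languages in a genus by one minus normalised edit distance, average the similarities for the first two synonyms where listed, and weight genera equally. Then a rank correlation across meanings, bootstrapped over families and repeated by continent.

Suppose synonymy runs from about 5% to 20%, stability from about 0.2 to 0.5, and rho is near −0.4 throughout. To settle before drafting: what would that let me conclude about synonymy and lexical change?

The obvious reading is that meanings with more synonyms change faster, and that this recurs across families and continents.

The averaging could undo that. If a language keeps an inherited word and adds an unrelated one, its match with a relative is averaged with a mismatch, so stability falls although nothing was lost. This would happen on every continent and in every bootstrap sample, so the question is its size.

With synonymy at 5% to 20%, roughly 10% to 36% of language pairs involve a synonym, assuming lists are independent. Taking typical similarity as 0.35 and chance similarity as 0.1, each affected pair loses about 0.125 if the extra word never matches. That opens a gap of roughly 0.03 between the least and most synonymous meanings. A correlation of −0.4, with stability spanning 0.3, implies a gap of roughly 0.12. Averaging could therefore supply a quarter or a third of the trend, but is unlikely to supply it all. Rescoring with only the pairs in which both languages list one word would remove this dilution.

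The obvious reading should hold, though −0.4 probably overstates it somewhat. I could conclude that basic meanings with more recorded synonyms tend to be less stable in form. That fits replacement passing through a stage of competing words, although the correlation cannot say whether synonymy drives change or results from it.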